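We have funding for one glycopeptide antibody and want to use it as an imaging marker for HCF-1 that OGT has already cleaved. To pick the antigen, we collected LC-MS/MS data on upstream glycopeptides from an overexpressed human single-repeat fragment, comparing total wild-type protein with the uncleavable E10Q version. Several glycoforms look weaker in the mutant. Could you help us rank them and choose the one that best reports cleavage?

Your only uncleaved reference is E10Q, which still docks OGT and binds it more tightly when UDP-GlcNAc is present. That substitution lowers upstream glycosylation, probably by sequestering the enzyme. Ranking against it could buy you an antibody that stains cut and uncut HCF-1 equally.

Before choosing, prevent cleavage by disrupting docking. Leave glutamate 10 alone and mutate repeat threonines 17, 19, 21 and 22 to alanine. Make a repeat deletion too, and verify that neither is processed. Both retain the upstream region's own ability to recruit OGT.

Measure these alongside gel-separated wild-type precursor and product. For each candidate, divide its signal by that of all forms of the same peptide, including the sugar-free one.

Discard candidates that fall only in E10Q. Shortlist those enriched in product over precursor and also reduced in both new constructs, remembering that lost recruitment could explain the reduction. Rank them by enrichment relative to replicate variation.

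Existing evidence covers few peptides, so test each of yours, but be prepared for none to qualify. In that case, don't commission this antibody.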